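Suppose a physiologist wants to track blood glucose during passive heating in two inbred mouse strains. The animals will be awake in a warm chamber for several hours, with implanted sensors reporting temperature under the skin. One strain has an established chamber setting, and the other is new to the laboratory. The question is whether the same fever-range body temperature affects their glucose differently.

A hasty comparison could mistake unequal body temperatures for a strain difference in glucose regulation. At steady state, heat production M equals heat loss, roughly C × (body − air) + E, where C is thermal conductance and E is evaporative loss. Therefore:

body ≈ air + (M − E)/C.

Any of those three terms might vary between strains, and matching settings can lie 5 °C apart, with the cooler-resting strain needing cooler air. With a veterinary removal limit agreed, monitor a few mice of each strain several degrees below the established setting. If the newcomer runs hotter, try its own lower setting, and confirm full-session temperatures before comparing glucose.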